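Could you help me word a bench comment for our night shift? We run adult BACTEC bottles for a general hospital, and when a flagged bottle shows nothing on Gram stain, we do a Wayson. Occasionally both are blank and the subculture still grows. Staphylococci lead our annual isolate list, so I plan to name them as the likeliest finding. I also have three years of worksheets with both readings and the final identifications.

Name yeasts provisionally, chiefly Candida albicans. They escape both stains so much more often than staphylococci that they may make up about half of what grows from these bottles.

That figure rests on limited evidence, so check your worksheets. For each organism group, count isolates seen on the original Gram (G), seen only on Wayson (W), and missed twice (M). Calculate Wayson's rescue rate, W/(W+M), and the double-miss rate, M/(G+W+M), then rank groups by their share of all M. Your comment should also say that two blank smears do not exclude candidemia.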